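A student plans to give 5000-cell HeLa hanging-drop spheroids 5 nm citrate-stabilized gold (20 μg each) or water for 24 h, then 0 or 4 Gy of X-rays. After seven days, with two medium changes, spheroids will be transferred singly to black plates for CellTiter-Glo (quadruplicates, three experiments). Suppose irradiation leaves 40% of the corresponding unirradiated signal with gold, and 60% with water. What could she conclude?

Let's start with what we are dividing by. Each irradiated group is compared with its own unirradiated control, so if gold and radiation acted independently, we would expect 60% in both arms, even if gold alone lowered the signal. We see 40%, which is two-thirds of that expectation.

Could gold be dimming the assay? It absorbs in the green, overlapping luciferase emission, and its surface can bind proteins. The full 20 μg in roughly 200 μL would absorb appreciably, but two medium changes and a transfer should leave mainly the fraction held by the spheroid. More importantly, both gold groups were loaded identically before irradiation. If gold removes a fifth of the light from each, that factor cancels. To turn 60% into 40%, we would need the irradiated wells to lose an extra third of their light relative to the unirradiated gold wells. That requires both heavy carryover and a large radiation-dependent difference in retention, which is unlikely. Smaller spheroids may hold more gold per cell, but after lysis it is gold per well that matters.

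Next, we should ask what ATP at seven days represents. It reflects cell number, size and metabolic state, and irradiated cells that will never divide again can still contain plenty. That limits our wording, since these percentages are not clonogenic surviving fractions, but it doesn't erase the difference between the arms.

So, provided the difference holds across her three experiments, she can conclude that gold pretreatment increases the response of these HeLa spheroids to 4 Gy, leaving about a third less ATP signal than independent effects would predict. That supports radiosensitization as measured by spheroid viability under these conditions. It doesn't tell us whether the mechanism is physical or biological, and a dose enhancement factor would need a series of radiation doses.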